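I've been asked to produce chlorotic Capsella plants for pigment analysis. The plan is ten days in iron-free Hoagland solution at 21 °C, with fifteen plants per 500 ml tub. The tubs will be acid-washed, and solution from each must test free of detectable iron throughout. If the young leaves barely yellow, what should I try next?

Most people would suspect stray iron in the tubs, but the testing covers that.

I'm more interested in fifteen consumers living off one reservoir. Dividing a fixed stock shrinks whatever effect it has on each recipient. Adding extra oxygenase to a cell extract can even slow its reaction, probably because scarce partner proteins get spread among too many enzyme molecules.

My plants would be dividing up manganese and zinc. In Arabidopsis, these enter through the induced iron-uptake system and probably deepen the yellowing, and crowded plants stay greener. Capsella may do likewise, in which case I could mistake it for a tolerant species.

So I'd try fewer plants, with both metals at full strength. I'll pilot 400, 100 and about 33 ml per plant, each with iron-fed controls and the same renewal schedule. If I'm right, the roomiest tubs should give the least chlorophyll and the most manganese and zinc in young leaves. I'll choose the density by measured chlorophyll.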